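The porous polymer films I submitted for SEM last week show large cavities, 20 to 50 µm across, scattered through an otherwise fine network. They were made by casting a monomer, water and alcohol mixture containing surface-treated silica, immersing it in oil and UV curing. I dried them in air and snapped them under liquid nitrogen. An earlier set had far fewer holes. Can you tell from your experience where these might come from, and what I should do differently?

My best bet is air bubbles trapped before curing. Mixing alcohol with water releases dissolved air, vortexing or probe sonication adds more, and a viscous silica dispersion holds on to it. Centrifuge the capped mixture at about 500 g for two minutes, then cast slowly. Avoid vacuum degassing, which removes alcohol.

Next most likely are droplets from premature phase separation, because alcohol evaporates quickly from a thin film. Use 2 to 3 wt% more alcohol, keep the film covered, and immerse it within seconds. A third possibility is macrovoids formed during solvent exchange, which adding 5 to 10% alcohol to the oil bath should reduce, though it may coarsen the network. Drying and snapping would produce cracks or collapse instead of rounded holes.

To tell these apart, put some mixture under a coverslip and check it with a light microscope, then inspect a film before curing. Bubbles have thick, dark rims, whereas droplets have faint outlines. In your existing cross sections, spheres concentrated near the top suggest air, while teardrops aligned away from the bath side suggest macrovoids.

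Check whether the earlier mixture stood longer before casting or was immersed sooner, and next time cast a centrifuged and an untreated portion side by side. If both have holes, adjust the alcohol and check the silica stock for clumps.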